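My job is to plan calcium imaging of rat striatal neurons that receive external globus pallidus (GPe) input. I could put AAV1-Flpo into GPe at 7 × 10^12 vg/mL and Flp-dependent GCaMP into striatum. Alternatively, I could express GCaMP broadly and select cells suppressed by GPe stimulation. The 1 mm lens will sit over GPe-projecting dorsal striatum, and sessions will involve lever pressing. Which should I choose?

The first option selects cells through a connection that also runs backward. When a wanted and an unwanted channel feed one readout, I instinctively bet on the wider channel. But width tells me little about how much actually gets through.

Here that instinct says that AAV1 will mostly ride back along striatal axons. It would push me toward the stimulation screen, which can miss quiet cells and include indirectly suppressed ones. Yet at this titer, rat GPe injections appear to label predominantly recipients. There's no explanation yet, and reports from other labs are mixed, so I want my own evidence before implanting lenses.

I'll take the Flp option and pilot it, spacing the injections a week apart and waiting three more weeks. Other rats will provide VGAT-confirmed GPe boutons or retrograde labeling from 5% FluoroGold at the same site. Boutons should favor matrix about fivefold, with FluoroGold indifferent to compartment. After staining striosomes for mu-opioid receptor, I'll count each against an equal patch of neighboring matrix. If GCaMP cells side clearly with the boutons across animals, I'll go on to image them as putative recipients.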